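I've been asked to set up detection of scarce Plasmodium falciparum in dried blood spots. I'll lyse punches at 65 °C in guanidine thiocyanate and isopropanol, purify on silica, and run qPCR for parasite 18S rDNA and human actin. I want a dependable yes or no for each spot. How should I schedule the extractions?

Overnight lysis is tempting, but in low-density, laboratory-made spots it leaves parasite DNA undetectable while actin improves. I'd be producing false negatives with excellent host controls. The cause is unknown, but a short incubation avoids the loss regardless.

I'll measure out 3 M guanidine thiocyanate with 16.7% isopropanol by volume, lyse at 65 °C for one hour, and purify immediately. If I add kelch13 later, those punches get two hours. Every batch will include a blank and a low-density positive spot, and whenever that positive fails, I'll reject the batch's negatives.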